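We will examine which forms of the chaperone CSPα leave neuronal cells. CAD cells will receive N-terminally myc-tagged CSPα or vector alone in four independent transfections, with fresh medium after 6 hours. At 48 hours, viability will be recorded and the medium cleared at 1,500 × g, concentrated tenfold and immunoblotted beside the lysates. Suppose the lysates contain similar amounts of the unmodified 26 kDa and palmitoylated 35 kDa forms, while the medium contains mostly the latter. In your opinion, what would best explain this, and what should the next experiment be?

The informative result is the change in proportions between lysate and medium. Indiscriminate release of cell contents would give a mixture resembling the lysate, and leakage through damaged membranes would favour the soluble 26 kDa form. Enrichment of the 35 kDa form instead points to a route that selects membrane-bound protein. Palmitoylation of the cysteine string anchors CSPα to membranes, and small vesicles would remain in the medium after a 1,500 × g spin.

Could the myc tag be directing this? Both forms carry the same tag, so its presence does not distinguish the one that leaves from the one that stays. It is also short, contains no secretion signal and lies far in sequence from the central cysteine string. The abundant 35 kDa form shows that the tagged protein reaches membranes and is modified there. The tag is therefore an unlikely explanation for the preference.

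The best explanation is that palmitoylated CSPα leaves the cells attached to the membranes of extracellular vesicles. The next experiment should test this by clearing the medium at 10,000 × g, pelleting at 100,000 × g and floating the pellet through a density gradient, then treating the vesicle fractions with proteinase K with and without detergent. The 35 kDa form should float with markers such as flotillin-1 and ALIX and, if carried inside the vesicles, be digested only when detergent is present.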